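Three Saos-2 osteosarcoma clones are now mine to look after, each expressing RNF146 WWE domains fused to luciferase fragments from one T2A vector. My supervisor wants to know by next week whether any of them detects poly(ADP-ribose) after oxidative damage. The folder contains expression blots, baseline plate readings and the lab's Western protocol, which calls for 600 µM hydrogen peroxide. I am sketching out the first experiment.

Copying the 600 µM treatment would be the natural first move, followed by earlier time points if nothing lit up. I could discard three good clones that way. Peroxide above roughly 50 µM depresses this sensor's output at 30 minutes, although the polymer can still be there. Oxidation affecting the luciferase readout is a plausible explanation, but it has not been established.

Responses should begin near 12.5 µM, so each clone gets vehicle and seven doublings starting at 3.1 µM. That will also show whether the ceiling, known from just one line, holds for these clones. I will plate 12,000 cells per well a day early, in eight replicates, treat for 30 minutes, and read four minutes after switching to 150 µg/mL D-luciferin medium.

Alongside them I want Saos-2 cells carrying the same vector with R163A disabling the N-terminal fragment's WWE domain. Each line's average treated reading gets divided by its average vehicle reading. A clone passes if its ratio rises while the mutant's stays near one. Ratios below one in both point to interference, so I would go lower before blaming the clone.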